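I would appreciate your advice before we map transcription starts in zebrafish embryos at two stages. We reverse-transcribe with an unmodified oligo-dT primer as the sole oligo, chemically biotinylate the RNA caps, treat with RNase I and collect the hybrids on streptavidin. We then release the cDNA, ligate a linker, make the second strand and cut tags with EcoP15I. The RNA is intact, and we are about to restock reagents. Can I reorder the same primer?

Yes, reorder the unmodified primer and carry on with your cap-trapping protocol.

The case for changing it arises when oligo-dT shares a reaction with a template-switching oligo. Such libraries can accumulate byproducts containing the primer's sequence, perhaps because the enzyme copies the primer and then switches templates. Putting 5′ biotin-TEG on both oligos appears to curb them, while a PCR handle unique to the switching oligo still selects the 5′ tags.

Your reverse transcription contains just one oligo, and your linker arrives later by ligation. There is no switching oligo from which a primer artifact could acquire a handle.

You also depend on the beads to select cDNAs that reached the cap. A biotinylated primer would let incomplete cDNAs bind even after RNase I had severed their connection to the cap, and their ends could be mistaken for transcription starts.

Complete the RNase treatment, capture and washes as usual, then release the cDNA and build the tags. After mapping, group the start positions into peaks and compare the stages using tags per million mapped tags.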